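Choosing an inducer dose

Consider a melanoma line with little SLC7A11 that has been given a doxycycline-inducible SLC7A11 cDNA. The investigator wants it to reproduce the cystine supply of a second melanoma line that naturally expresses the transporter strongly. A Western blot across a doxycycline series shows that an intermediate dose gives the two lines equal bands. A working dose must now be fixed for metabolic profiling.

Equal bands will probably leave the engineered cells short of the target. Blots count protein throughout the cell, and introduced SLC7A11 is thought to compete with other transporters for SLC3A2, its escort to the surface.

Set the dose by transport. Measure initial [14C]cystine uptake across the series and in the reference, using unstressed cultures. Express background-subtracted counts per cell relative to parental cells, and adopt the dose that reproduces the reference value, expecting a stronger band. Support is limited to a few lines with tagged constructs, so measure the gap in each system.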